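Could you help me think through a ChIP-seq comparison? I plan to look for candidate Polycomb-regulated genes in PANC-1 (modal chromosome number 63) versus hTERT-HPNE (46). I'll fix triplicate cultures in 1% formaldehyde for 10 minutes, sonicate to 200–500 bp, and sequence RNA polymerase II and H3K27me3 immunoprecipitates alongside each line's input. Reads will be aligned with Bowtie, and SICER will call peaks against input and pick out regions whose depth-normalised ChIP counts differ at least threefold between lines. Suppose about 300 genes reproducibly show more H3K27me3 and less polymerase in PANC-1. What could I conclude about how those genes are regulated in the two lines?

ChIP read counts reflect both how much of a protein or mark sits on a locus and how many copies of that locus are present. Calling peaks against each line's input allows for copy number, but comparing depth-normalised ChIP counts between lines does not. Since PANC-1 is aneuploid, it is worth asking whether DNA dosage could have produced your list.

Depth normalisation removes any uniform increase in ploidy, leaving only regional gains and losses. With 63 chromosomes, the average locus has roughly 2.7 copies, so regions with two to four copies would shift by about 0.7- to 1.5-fold, well short of your threefold cutoff. Focal amplifications and deep deletions can do more, but dosage moves both immunoprecipitates in the same direction. A gain raises H3K27me3 and polymerase counts together, and a loss lowers both. Your genes move in opposite directions. If each signal passes the cutoff, the ratio of H3K27me3 to polymerase has changed at least ninefold, and copy number cancels out of that ratio. Dosage may nudge borderline genes on or off the list, but it cannot account for the pattern.

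You could therefore conclude that these roughly 300 genes carry more of the repressive mark deposited by PRC2 and are less occupied by polymerase in PANC-1 than in hTERT-HPNE. They are probably transcribed less, and they are good candidates for Polycomb-mediated repression in PANC-1, which is what you set out to find. The strongest will have broad H3K27me3 across the promoter and reduced polymerase over both the start site and the gene body.

They remain candidates because H3K27me3 can follow silencing as well as maintain it. To find which depend on Polycomb, treat PANC-1 with an EZH2 inhibitor for about a week, allowing the mark to dilute through division, and see which transcripts rise.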